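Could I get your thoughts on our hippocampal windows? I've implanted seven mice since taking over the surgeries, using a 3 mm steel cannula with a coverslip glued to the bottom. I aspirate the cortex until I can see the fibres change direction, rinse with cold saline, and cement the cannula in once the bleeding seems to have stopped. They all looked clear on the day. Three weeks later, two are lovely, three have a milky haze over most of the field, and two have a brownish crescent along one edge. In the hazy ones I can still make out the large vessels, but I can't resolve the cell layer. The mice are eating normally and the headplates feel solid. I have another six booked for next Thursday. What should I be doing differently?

My best bet for the haze is leftover callosal fibres, which can look clear when wet and turn opaque as they degenerate. The brown crescents are probably old blood. On Thursday I would change four things:

1. Go slightly further. The first change in fibre direction can still be above the alveus. Using a blunt 27 to 30 gauge needle and weak suction, peel away the overlying fibres across the whole field, leaving the thin, shiny alveus intact.
2. Confirm the bleeding has stopped. Apply saline-soaked gelatin sponge, remove it, then watch the edges for three to five minutes under body-temperature saline, since vessels constricted by cold can reopen.
3. Seat the glass in gentle, even contact, because gaps fill with blood and cloudy scar tissue. A cannula about 1.5 mm long usually suits.
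4. Hold it there while you seal the rim with tissue adhesive and let the cement set.

Before then, take a z-stack in the hazy mice. Space between the glass and the vessels points to seating, while a thick fibrous layer against the glass points to aspiration. If that is ambiguous, section the worst one, which will also reveal CA1 damage or poor expression.

Keep the two with crescents, as blood often clears in a few weeks and the centres may already be usable.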